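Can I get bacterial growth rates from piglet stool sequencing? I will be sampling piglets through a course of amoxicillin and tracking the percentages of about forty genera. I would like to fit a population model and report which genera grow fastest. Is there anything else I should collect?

Amoxicillin may make total load swing, so measure it in every sample. In small mouse gut models, such swings can leave log-ratio Lotka-Volterra growth rates unrelated to absolute-fit ones while interactions and drug effects hold up. Support is scant even in mice, and it isn't established for diverse piglet communities.

Check by ridge-fitting both models, subtracting the reference genus's absolute parameters, and correlating each parameter class. Skip growth rates if load divided by its mean has a variance near or above 1, a ballpark limit. In any case, publish only coefficients that agree and withstand dropping piglets and changing penalties.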